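Bands on a protein blot probed for the lipid 9-O-acetyl-GD3 are easily dismissed as meaningless. But proteins in pre-B leukaemia cells probably bear similar sugars, and their acetylated sugar groups survive the gel and transfer. A procedure can wreck a specimen while sparing the detail that detection requires.

**Exercise**

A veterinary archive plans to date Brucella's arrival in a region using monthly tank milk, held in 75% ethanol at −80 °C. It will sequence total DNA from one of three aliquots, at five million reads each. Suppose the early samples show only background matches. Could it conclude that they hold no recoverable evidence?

**Solution**

This material has also been harshly treated, which encourages underestimates of what remains usable. Ethanol matches the gel, and bacterial DNA that still escapes a nuclease matches the sugar, although only the pattern is shared. Total extracts typically exceed 95% host reads, so accepting these negatives as final could date the arrival too late.

Ethanol-stored milk can still undergo selective host lysis, revealing Brucella at about 20–30 cells/mL. Pellet 4 mL of a spare aliquot at 16,000 × g, resuspend in 200 µL PBS, and apply HostZERO before bead beating. Check any Pseudomonadaceae gain against kit blanks. Evidence is limited and long storage may matter, so interpret negatives only beside unspiked milk and milk spiked before preservation, matching storage time where possible.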